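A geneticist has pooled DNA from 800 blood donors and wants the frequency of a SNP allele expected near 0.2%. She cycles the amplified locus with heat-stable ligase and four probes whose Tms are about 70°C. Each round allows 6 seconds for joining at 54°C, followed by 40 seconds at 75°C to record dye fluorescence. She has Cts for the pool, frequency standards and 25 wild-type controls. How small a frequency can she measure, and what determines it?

Let true starting template be cf, where f is allele frequency, and let E be efficiency. Each cycle also adds false product B = ut + vh, where t and h are ligation and read times, and u and v are their false-joining rates. Then

N(n + 1) = (1 + E)N(n) + B,

so after many cycles

N(n) ≈ (cf + B/E)(1 + E)^n.

Background thus mimics a frequency of B/(cE) while leaving efficiency untouched. The natural assumption is that v vanishes above the probes' Tms, but transient pairing apparently keeps it positive. Because h is long, vh can matter greatly.

She should therefore minimise h, as far as reliable reading permits, and reduce v by shortening one probe on each strand to a Tm of 65–67°C.

Above background, Ct = a + b × log10(f). Requiring Ct to precede the wild-type mean m by k standard deviations s gives

f = 10^((m − ks − a)/b).

Detection uses k = 3, and quantification uses k = 10.

This simplified, unproven model gives only the direction. Ten added seconds can roughly triple both limits, so she must remeasure them at each timing.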